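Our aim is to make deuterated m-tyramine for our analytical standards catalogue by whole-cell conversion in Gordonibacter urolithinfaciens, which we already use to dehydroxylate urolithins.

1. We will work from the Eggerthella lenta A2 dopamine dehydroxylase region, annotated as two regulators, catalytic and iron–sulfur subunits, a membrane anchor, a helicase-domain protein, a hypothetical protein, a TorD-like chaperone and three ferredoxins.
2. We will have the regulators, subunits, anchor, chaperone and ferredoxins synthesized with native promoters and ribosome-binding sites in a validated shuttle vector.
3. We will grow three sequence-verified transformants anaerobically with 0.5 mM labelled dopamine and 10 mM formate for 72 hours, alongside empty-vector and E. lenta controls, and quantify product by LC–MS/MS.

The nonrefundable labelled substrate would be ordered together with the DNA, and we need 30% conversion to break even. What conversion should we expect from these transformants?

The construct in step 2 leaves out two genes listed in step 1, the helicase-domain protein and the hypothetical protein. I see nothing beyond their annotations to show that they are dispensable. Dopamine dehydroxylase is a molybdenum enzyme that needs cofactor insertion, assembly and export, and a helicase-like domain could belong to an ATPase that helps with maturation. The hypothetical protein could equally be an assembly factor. Those roles are only guesses, and either gene might instead be needed for the enzyme to be produced at all. Losing one essential partner at any of these stages would be enough to stop conversion.

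Could the host fill the gap? Its urolithin activity shows that it makes the molybdenum cofactor and supplies electrons to related enzymes. However, accessory proteins often serve particular enzymes, so I cannot assume that its own will replace the missing two, or that the TorD-like chaperone is sufficient. All three transformants would share the omissions, and the controls would reveal a failure only after the money was spent.

I would budget for little or no conversion from this construct, well short of 30%. Position in a cluster does not prove that a gene is required, but the risk is far too large for the small saving in synthesis. I would have the complete region made with both genes restored, and hold the labelled order until those transformants comfortably exceed 30% with unlabelled dopamine under the same conditions.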